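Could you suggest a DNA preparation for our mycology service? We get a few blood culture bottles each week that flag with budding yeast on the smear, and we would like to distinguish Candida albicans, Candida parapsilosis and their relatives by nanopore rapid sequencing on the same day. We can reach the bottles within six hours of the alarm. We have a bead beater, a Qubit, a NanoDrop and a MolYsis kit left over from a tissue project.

Leave the MolYsis on the shelf for now. Growth in the bottle usually makes microbial DNA the majority, so host depletion typically offers only about 1.6 times the useful data. It can also yield impure DNA that rapidly kills pores. Yeasts may flag at lower cell densities than bacteria and leave a larger human share, so check this in a pilot, remembering that identification needs little coverage.

1. Extract 1–1.5 mL of unprocessed broth with QIAamp BiOstic Bacteremia, including its bead beating and inhibitor removal. Do not spin out blood cells beforehand.
2. Take concentration from the Qubit and purity from the NanoDrop. When A260/230 falls short of 2.2, or A260/280 of 1.8, clean with 1.8× AMPure XP. Pool only extracts that then pass.
3. Barcode 200 ng per sample, include a negative control, and subtract human reads computationally.
4. Follow the active pore count and confirm the species against culture.

Calculate the human fraction of bases, h. Depletion can gain at most 1/(1−h). If human DNA really leaves you short of yeast sequence, compare treated and untreated halves on separate flow cells by yeast bases per hour.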